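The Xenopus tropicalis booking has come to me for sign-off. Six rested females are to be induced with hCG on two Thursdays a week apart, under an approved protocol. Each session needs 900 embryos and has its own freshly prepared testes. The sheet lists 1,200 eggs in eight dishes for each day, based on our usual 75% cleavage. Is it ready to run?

Ageing sperm would be the standard concern, but each day has a fresh preparation.

I'm less comfortable carrying a success rate over from rested donors to recently used ones. Abundance can return without quality returning too, and then a fixed input gives too little output. Our sheet has no margin, so any decline on the second Thursday leaves us below 900.

In Xenopus laevis, re-induction after seven days gives about the same number of eggs, while a cautious forecast for cleavage is two-thirds of the first week's proportion. That drop is less secure than the yield and has no known explanation, so for tropicalis I can only suspect it, and must check egg number too. I'll provisionally book 1,800 eggs in twelve dishes for the second day and score them early. I'll also fertilise eggs from rested females with the same sperm. Over several cycles, that should show whether our re-induced frogs fall behind and what allowance they need.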